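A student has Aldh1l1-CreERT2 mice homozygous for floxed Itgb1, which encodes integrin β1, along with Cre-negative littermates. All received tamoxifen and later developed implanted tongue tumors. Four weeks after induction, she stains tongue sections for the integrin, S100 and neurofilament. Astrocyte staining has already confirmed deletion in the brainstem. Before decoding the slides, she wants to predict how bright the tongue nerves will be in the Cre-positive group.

Build the prediction from the sources of fluorescence. Set control nerve signal to 1. Schwann cells supply a share f, while axons, vessels and other cells supply 1 − f.

Let a fraction r of Schwann cells lose both alleles. Their existing protein decays with half-life h, leaving 2^(−t/h) after time t. Adding the other cells, intact glia and deleted glia gives:

Remaining signal ≈ (1 − f) + f(1 − r) + fr × 2^(−t/h) = 1 − fr(1 − 2^(−t/h)).

Calling the driver astrocyte-specific silently sets r to zero. However, tongue Schwann cells express Aldh1l1, and this line can deplete a floxed protein in their nerves. She should predict dimmer nerves. With purely illustrative values of f = 0.6, r = 0.5 and two elapsed half-lives, about three quarters remains.

The real r is not established. She can check Aldh1l1 overlap with S100 and gauge recombination with a reporter in SOX10-positive cells. She should then locate bundles by neurofilament and compare background-subtracted integrin intensity in the S100 area, using one mean per mouse.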